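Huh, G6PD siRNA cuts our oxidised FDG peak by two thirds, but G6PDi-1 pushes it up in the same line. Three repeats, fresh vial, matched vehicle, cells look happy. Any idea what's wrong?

Probably nothing is wrong with either reagent. The knockdown suggests G6PD makes most of the peak, but G6PDi-1, like DHEA, can raise both FDG uptake and the oxidised share. Inhibiting glucose-6-phosphate oxidation need not inhibit oxidation of the fluorinated substrate, so the rise doesn't imply failed inhibition or greater glucose flux.

The mechanism is unsettled and this may not hold in every line, so check yours. Assay lysate with glucose-6-phosphate and nonradioactive FDG-6-phosphate separately, each with and without inhibitor, using 30 mM substrate and 0.6 mM NADP and reading at 340 nm. A fall with the first and a rise with the second supports a substrate-dependent effect, though baseline FDG-6-phosphate activity may be undetectable.

If you pretreat and then label in fresh medium, also consider rebound after washout. Inhibition builds up NADP and substrate, so the released enzyme can run faster just as FDG arrives. Keep G6PDi-1 in the labelling medium and washes, then quench immediately in cold 75% methanol.

To allow for increased uptake, divide the oxidised peak by FDG-6-phosphate in your existing traces. If that ratio falls, the drug is probably working and the extra precursor explains the rise. Try 10, 30 and 50 µM, since cells need far more than purified enzyme does, and confirm that NADP/NADPH rises.

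Blocking G6PD could also divert label into other sugar phosphates or nucleotide sugars, so collect the peak and rerun it with a different separation against the fluorinated phosphogluconate standard. If it is authentic, oxidation by H6PD or slower removal of the product remain possible.

The most informative next cell experiment is control versus G6PD siRNA, each with vehicle, continuous inhibitor and inhibitor washed out before labelling. A rise only after washout indicates rebound. A rise under continuous drug that shrinks with knockdown still depends on G6PD, suggesting a substrate-dependent effect, or incomplete inhibition with greater supply or slower clearance. A chase in FDG-free medium helps test clearance. An undiminished rise in silenced cells points to another source or an off-target effect, and H6PD knockdown is the next test.

Should it stay ambiguous, compare labelled CO2 release from [1-14C]glucose and [6-14C]glucose to check pathway inhibition independently. Either way, base the enzyme assignment on a second siRNA plus rescue.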